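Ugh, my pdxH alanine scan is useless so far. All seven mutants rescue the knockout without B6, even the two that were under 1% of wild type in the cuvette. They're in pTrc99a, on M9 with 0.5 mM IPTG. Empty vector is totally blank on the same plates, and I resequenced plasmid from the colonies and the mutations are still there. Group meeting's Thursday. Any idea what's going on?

My bet is that you're making so much PdxH that even the bad mutants supply enough PLP. Cells need very little, and pTrc99a at 0.5 mM IPTG gives far more enzyme than the chromosome does, so under 1% activity can still be plenty. Your blank empty vector and resequencing argue against B6 carryover and reversion.

Before Thursday, take all seven, wild type and empty vector, and grow them without IPTG in medium with pyridoxal. Wash twice in M9 salts, match the ODs and spot tenfold dilutions on B6-free M9 glucose with 0, 10, 50 and 500 µM IPTG. Include a pyridoxal plate as the growth control, since pyridoxine won't bypass the knockout. Photograph at 24 and 48 hours. If the two weak mutants drop out first as IPTG falls, you have your answer. Run liquid growth curves too if a plate reader is free, because rates reveal differences that final colony size hides.

The trc promoter is leaky, so everything may still grow without IPTG. In that case, move to a low-copy vector with the native promoter or, better, put the alleles on the chromosome, starting with wild type and the two weakest. If those still grow normally, suspect that the proteins lost FMN or stability during purification, and reassay with added FMN. Save some cells for a soluble-fraction blot as well, to separate poor folding from poor catalysis.

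For group meeting, show the cuvette activities beside the plates. You already have two substitutions that cost over 99% of activity in vitro, and the titration tests how much activity the cell needs.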